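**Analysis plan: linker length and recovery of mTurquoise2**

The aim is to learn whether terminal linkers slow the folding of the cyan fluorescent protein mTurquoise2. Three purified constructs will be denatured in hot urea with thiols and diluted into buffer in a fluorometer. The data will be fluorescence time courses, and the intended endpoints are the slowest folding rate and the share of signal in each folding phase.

**Rationale.** No phase will count as the slowest folding step until it has been compared with chromophore maturation, the chemistry that produces fluorescence. In a purified superfolder-derived GFP and its colour variants, refolding from hot urea with thiols returns roughly 10–20% of the recovered signal at the maturation rate. That behaviour is not established for mTurquoise2. If it carries over, treating all recovery as folding would put a probable chemical rate in our main endpoint and could hide a linker effect.

**Samples.** Each construct will be heated at 50 µM for 10 minutes at 95 °C in pH 8.0 buffer with 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol. Each will have its own reference, treated likewise but containing 5 µM protein and 5 mM dithionite. Because dithionite reduces the chromophore, the reference reports oxidation, the step that limits maturation.

**Acquisition.** All samples will be diluted 100-fold into aerated buffer at 25 °C and read every 25 seconds for two hours, with recording extended if the signal is still rising. Buffer blanks and undenatured protein will provide background and bleaching corrections.

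**Fitting.** References will be fitted to F = A[1 − exp(−kt)], where A is amplitude and k is rate. Test samples will be fitted to sums of two and three such terms, with no rate fixed. We will retain the simplest adequate model and compare its slowest rate with the reference.

**Decision rules.**

1. Where the rates differ, we will check for aggregation and drift and then retain the conventional folding analysis.
2. Where maturation overlaps a folding phase, as can happen around 0.1 min⁻¹, that phase will remain unassigned.
3. Where the rates agree and the phase is distinct, it will be tabulated as probable maturation, and any yield will specify whether it is included. For a three-term fit, we will then compare linkers using the two faster rates and their amplitude shares, A1/(A1 + A2) and A2/(A1 + A2).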